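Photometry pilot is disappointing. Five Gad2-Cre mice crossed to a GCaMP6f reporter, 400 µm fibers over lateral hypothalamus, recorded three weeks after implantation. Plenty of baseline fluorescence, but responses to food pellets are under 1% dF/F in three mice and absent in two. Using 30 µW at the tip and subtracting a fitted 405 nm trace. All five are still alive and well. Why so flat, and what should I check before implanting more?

My best bet is that the reporter cross is diluting your signal. It puts GCaMP in Gad2 cells throughout the brain, so your fiber sees local neurons plus dense inhibitory axons from accumbens, BNST and elsewhere. That gives a bright baseline with little coordinated change. Reporter expression per cell is also often lower than viral expression, and lateral hypothalamic GABA neurons respond heterogeneously to food.

Check the analysis first, though, because it's free. Plot raw 470 and 405 nm traces separately, aligned to the first bite rather than pellet delivery. The 405 channel isn't perfectly isosbestic, and fitting across bleaching or large responses can distort the result. Detrend each channel and fit on baseline periods. Also measure fluorescence with the cord disconnected from the mouse in darkness, and subtract it, since autofluorescence inflates the denominator. If it's substantial, bleach the cord overnight. Your 30 µW and three-week wait are both reasonable.

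Next, the stimulus may be weak, especially in fed mice. Record all five after an overnight fast, if your protocol allows, with 15 to 20 familiar palatable pellets about a minute apart. Finish with a few air puffs as a positive control. Responses of several percent would mean the preparation works and the feeding task needs attention. If everything stays flat, including spontaneous activity, run a known good mouse to test the rig.

Then perfuse the two nonresponders and check placement and expression. Tips should sit within about 200 µm above the target cells. Look for fluorescence outside the expected Gad2 pattern too, which would suggest germline recombination, particularly if a parent carried both alleles.

If the rig and placement are sound, pilot three Gad2-Cre mice without the reporter, using about 300 nl of Cre-dependent jGCaMP8m or GCaMP6s AAV at roughly 5 × 10^12 vg/ml, and wait four weeks. Consider Vgat-Cre if you want the classic feeding population, since Gad2 and Vgat cells overlap only partly here.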